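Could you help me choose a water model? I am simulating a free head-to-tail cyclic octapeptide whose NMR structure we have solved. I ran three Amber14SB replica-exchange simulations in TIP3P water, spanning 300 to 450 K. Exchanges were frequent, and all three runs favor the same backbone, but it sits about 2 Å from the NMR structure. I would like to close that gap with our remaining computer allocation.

Keep your water model for now. All three runs may share a kinetic trap, because escape can require neighboring ψ angles to flip together, which can be rare even at 450 K. Check whether the mismatched angles cross back and forth. Then separately try a hotter ladder, simulated tempering, and Amber96 ψ parameters within Amber14SB. If extra heat alone shrinks the cluster at 300 K, trapping is implicated. Blame the model only if dominance survives reversible crossings. For prediction, cluster equal samples from different protocols, since wrong basins tend to differ while the native one recurs.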